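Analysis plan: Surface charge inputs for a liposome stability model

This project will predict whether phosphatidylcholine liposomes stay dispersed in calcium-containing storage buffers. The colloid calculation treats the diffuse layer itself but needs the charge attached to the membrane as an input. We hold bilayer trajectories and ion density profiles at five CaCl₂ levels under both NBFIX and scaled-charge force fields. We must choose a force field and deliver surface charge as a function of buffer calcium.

Attached charge will be derived from direct calcium–lipid contacts. Integrating the interfacial density peak would include hydrated ions lying among the headgroups. It could make the force fields seem interchangeable even though NBFIX strongly reduces coordination, and that error would carry into the predicted repulsion between liposomes.

An ion will be scored as bound, once per frame, when its periodic distance to any phosphate or ester carbonyl oxygen is under 0.325 nm. We will verify this threshold against the first radial distribution minimum and require repeated exchange with solution. The mean score divided by all lipids gives the coverage b.

Coverage will be plotted against bulk calcium, calculated as 55.5 M times the ion-to-water ratio farthest from the membrane. We will adopt the force field nearer the experimental isotherm and report any remaining shortfall. Calcium's contribution to surface charge is then σ = 2eb/A, where e is the elementary charge and A is the area per lipid.

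Formulations containing phosphatidylserine will require a separate comparison that includes carboxylate oxygens, because the ranking on phosphatidylcholine may not transfer.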